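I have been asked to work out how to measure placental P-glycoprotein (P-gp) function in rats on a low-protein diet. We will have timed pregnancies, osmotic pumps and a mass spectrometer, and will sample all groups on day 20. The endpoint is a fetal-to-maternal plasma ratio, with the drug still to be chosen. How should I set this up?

Gestational age is the obvious confounder, but the single sampling day covers it. Harder is that the pump sits within a layered barrier. If the layers communicate directly, some compounds can cross without encountering it, and their ratios hardly respond when it fails.

Rats, like mice, have two syncytial layers coupled by gap junctions. In mice, narrow, poorly permeable digoxin appears to use these to avoid P-gp, however well it performs in cultured cells. I can only suspect this in rats, but it could make me miss a dietary effect.

So I will start with paclitaxel, which is lipophilic and, at 1.6 nm across, wider than the roughly 1.4 nm pore. That size rule is provisional, so I will pilot it with and without a P-gp inhibitor, which should raise the ratio clearly. I will establish a rat infusion rate and verify the plateau. Then I will measure binding by equilibrium dialysis in each diet group, and multiply total ratios by the fetal unbound fraction over the maternal one.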